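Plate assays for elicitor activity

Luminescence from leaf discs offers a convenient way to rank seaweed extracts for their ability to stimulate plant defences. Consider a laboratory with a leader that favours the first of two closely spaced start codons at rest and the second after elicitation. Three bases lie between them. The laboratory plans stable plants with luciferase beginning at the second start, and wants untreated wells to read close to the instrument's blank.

Shifting the first start out of frame is necessary, but it leaves background light. Ribosomes that scan past that codon still reach luciferase, whatever the frame.

Build the junction with three changes at once. Place a strong plant Kozak context, rich in adenine and with a purine at −3, immediately before the first start. Insert a spacer of about 15 nucleotides, such as five histidine codons, between the starts. Then add one base, giving a gap of 3 + 15 + 1 = 19, which is not divisible by three. Context and spacer belong together, since either alone may leave resting expression. Induction can tolerate both the stronger start and the removal of native downstream coding sequence.

Retain the entire leader. Exclude new start codons and any decoy-frame stop before luciferase, which could permit reinitiation.

Support for this design is mostly qualitative and limited to one leader. Verify it by reading mock and elicited discs beside untransformed discs and an in-frame control. If background remains high, change the spacer three nucleotides at a time.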